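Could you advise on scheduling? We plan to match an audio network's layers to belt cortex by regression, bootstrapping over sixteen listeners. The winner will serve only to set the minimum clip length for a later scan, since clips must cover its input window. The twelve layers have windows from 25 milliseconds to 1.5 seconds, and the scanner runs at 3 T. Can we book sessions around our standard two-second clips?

Yes, though I paused over a winner picked by one scoring rule and checked only by resampling people. Such a check misses any uncertainty that comes from the rule. Regression discounts network features absent from cortex, while representational similarity analysis penalises them, so a layer that wins reliably across listeners can lose when the metric changes. That could well happen to yours.

To affect your booking, however, the change would have to favour a layer needing more than two seconds of sound. Your longest window is 1.5 seconds, so all twelve candidates give the same answer. A second metric would matter if you were claiming which layer resembles belt cortex, but it cannot alter this schedule. Run the regression as planned and book the two-second protocol.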